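A mouse geneticist would naturally assume that OX40-Cre, a standard tool for deleting genes in activated T cells, leaves skin cells alone. It actually works in epidermis and hair follicles too, so the resulting skin disease can be wrongly attributed to lymphocytes.

Someone reprogramming rat fat stromal cells might equally trust O4 to identify new myelin-forming cells, although one factor, Sox10, switches it on in incompletely converted cells. In both cases, the labelled group is broader than its name.

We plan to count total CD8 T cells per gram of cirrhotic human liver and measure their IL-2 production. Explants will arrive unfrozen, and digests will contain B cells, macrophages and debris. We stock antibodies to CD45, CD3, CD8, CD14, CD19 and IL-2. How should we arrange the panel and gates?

Clearing unwanted cells invites reliance on one label, which may cover wanted cells in this tissue. CD14 is our OX40-Cre or O4, and its unexpected bearers are CD8 T cells that apparently obtain it from myeloid cells. They are potent cytokine producers, so dumping CD14 can understate both number and function. Their prevalence is disputed and needs checking locally.

1. Assign CD14 its own low-spillover channel, and dump CD19.
2. Block Fc receptors before staining.
3. Gate lymphocytes, strict singlets, and live, CD45-positive, dump-negative, CD3-positive, CD8-positive cells.
4. Measure CD14 on fresh cells against a fluorescence-minus-one control, confirming that positives have normal T cell size.
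5. Report counts and IL-2 for the total and both subsets.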